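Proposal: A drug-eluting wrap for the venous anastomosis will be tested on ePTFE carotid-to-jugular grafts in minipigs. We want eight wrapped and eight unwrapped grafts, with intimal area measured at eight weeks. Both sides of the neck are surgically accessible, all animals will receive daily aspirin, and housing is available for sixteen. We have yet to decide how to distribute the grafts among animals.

Review: Your model is meant to make a vessel narrow, and that vessel shares its work with a partner. Whenever a lesion is induced in a redundant system, the animal's tolerance may rest on the part left healthy. Duplicating the lesion to gain an internal control can therefore do far more than double the harm.

Pairing would be tempting here, but the unwrapped side is expected to stenose, and the wrapped side will too if the drug fails. Any pigs lost to poor head drainage would tend to be those in which the wrap worked least, making it look better among survivors.

In goats, bilateral grafts, whether engineered or ePTFE, can constrict both jugular outflows in about four weeks, with brain edema and loss of the animal. This isn't a uniform finding, and pigs may have better collateral drainage, so it needs checking in your model.

My default would be one graft in each of sixteen pigs, randomizing treatment and side and preserving the opposite jugular. Confirm that this gives enough power. If you need pairing, first follow a few bilateral animals for the full eight weeks, with neurological humane endpoints, weekly imaging of both outflows and examination of the brain at necropsy. Should both veins narrow, seek prompt veterinary review for possible brain swelling, regardless of graft patency.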